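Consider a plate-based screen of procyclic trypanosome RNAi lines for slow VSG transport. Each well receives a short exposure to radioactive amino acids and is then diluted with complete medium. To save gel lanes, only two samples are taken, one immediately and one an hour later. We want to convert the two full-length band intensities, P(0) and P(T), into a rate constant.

The usual estimate, ln[P(0)/P(T)]/T, assumes that labeling ends on dilution, yet some such lines keep incorporating for up to 30 minutes. Two samples can easily hide this.

Let s(t) be the rate at which newly labeled protein appears. Then dP/dt = s(t) − kP. Once incorporation has finished,

P(T) = P(0)(1 + a)exp(−kT),

where a is the integral of s(t)exp(kt)/P(0) over the chase. The usual estimate therefore equals k − ln(1 + a)/T. It is too small, mimicking a transport defect, and these data cannot separate a from k.

The remedy is to make a zero experimentally. Dilute into warm medium that already contains cycloheximide, in control and silenced wells alike, and chill the first sample immediately.

The effect is thinly documented and not universal, so first follow full-length plus released signal at 0, 5, 10, 20 and 30 minutes, with and without drug. Use the smallest dose that flattens this sum, or none if it is already flat. Compare later slopes to check that the drug leaves k unchanged.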